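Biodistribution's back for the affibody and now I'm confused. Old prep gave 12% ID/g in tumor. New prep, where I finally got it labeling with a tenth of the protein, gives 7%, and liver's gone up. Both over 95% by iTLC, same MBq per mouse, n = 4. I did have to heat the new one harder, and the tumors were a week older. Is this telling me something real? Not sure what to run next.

It's probably real, and my bet is the tenfold lower protein dose. If your affibody binds a target in mouse liver, as with EGFR or HER3, the old dose may have partly saturated that sink, leaving more for the tumor. Too much competes in the tumor itself, so uptake can peak at an intermediate dose.

Heating could also have produced aggregates or colloid that iTLC misses. Check size-exclusion HPLC, including recovery, and cell binding first. If either is poor, label cooler and purify. Older tumors can lower uptake but wouldn't readily explain the liver.

Then run three groups of four or five with size-matched tumors:

- Repeat the old prep.
- Repeat the new prep.
- Give the new prep topped up to the old mass with unheated cold affibody.

If topping up restores uptake, it's mass, so keep that protein dose. If only the old prep works, blame the labeling. If all match, suspect the tumors.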